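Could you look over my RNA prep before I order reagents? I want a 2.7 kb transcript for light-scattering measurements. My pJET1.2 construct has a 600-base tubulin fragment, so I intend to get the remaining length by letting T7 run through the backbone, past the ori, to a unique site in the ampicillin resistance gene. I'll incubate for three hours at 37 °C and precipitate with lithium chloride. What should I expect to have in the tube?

Expect a mixture. Roughly half of the transcripts from such a template end inside the replication origin, and the rest run off at the cut. Lithium chloride will bring down both, so your scattering would average over two lengths. Here is what I would do.

1. Run a small pilot with three separate digests: one just before the origin, your planned one, and another beyond the origin. Transcribe them together, treat with DNase, and run a denaturing gel.
2. Look for a short band common to the two longer templates, with a size that places its end in the origin. The early cut should replace it with a slightly smaller run-off band.
3. If you see that and can use a shorter RNA, simply cut before the origin.
4. If you need 2.7 kb, first try supplying the length with more insert, or use a template with no origin. Check that RNA as well, since fresh sequence can introduce other stops.

If you can't change the construct, gel-purify the 2.7 kb band and use that for scattering.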